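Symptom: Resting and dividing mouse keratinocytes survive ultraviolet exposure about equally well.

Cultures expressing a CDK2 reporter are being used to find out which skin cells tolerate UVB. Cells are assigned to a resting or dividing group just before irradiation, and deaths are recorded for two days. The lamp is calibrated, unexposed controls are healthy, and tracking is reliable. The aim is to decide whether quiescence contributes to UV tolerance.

Likely cause: Irradiation may send dividing cells into quiescence, where their better survival conceals protection. If a fraction f converts, then S(initially cycling) = f × S(converting) + (1 − f) × S(persistent), where S is survival. When converters survive like resting cells, only (1 − f) of the true gap remains visible.

Remedy: Steps 1 and 2 matter most.

1. Record the cytoplasmic-to-nuclear reporter ratio about every 12 minutes, for 16–24 hours before exposure and about 48 hours afterward. Include descendants.

2. Treat each cell present at exposure as one lineage, and classify its whole trace. Already quiescent lineages are CDK2-low at exposure. Converting lineages start out cycling, then produce low daughters or lose activity without dividing. Persistent lineages stay active until death or the last frame.

3. Initially, call daughters low if their ratio stays at or below 0.5 from three hours after anaphase. Count a fall below 0.6 without mitosis as conversion. Calibrate on unexposed cells, and decide in advance how to handle sisters with different fates.

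4. Score death as nuclear condensation without division, ending a lineage when its last member dies. Plot three Kaplan–Meier curves and report class shares at every dose, alongside the original comparison. This endpoint favors dividing lineages, so repeat it with each cell's weight halved at division.

5. Ignore reporter drops just before death. Early deaths accumulate in the persistent class and exaggerate protection, so also classify living cells at a fixed time after most conversions and compare only later survival.

6. Compare wild-type and p21-knockout cells with and without UVB, after confirming that the knockout lacks spontaneous quiescence. Worse knockout survival beyond the baseline difference supports protection without proving it, since p21 has other functions.

Limits: This approach rests on one nontransformed epithelial line and does not establish long-term regrowth. Measure conversion in your keratinocytes. If it is rare, two groups suffice.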